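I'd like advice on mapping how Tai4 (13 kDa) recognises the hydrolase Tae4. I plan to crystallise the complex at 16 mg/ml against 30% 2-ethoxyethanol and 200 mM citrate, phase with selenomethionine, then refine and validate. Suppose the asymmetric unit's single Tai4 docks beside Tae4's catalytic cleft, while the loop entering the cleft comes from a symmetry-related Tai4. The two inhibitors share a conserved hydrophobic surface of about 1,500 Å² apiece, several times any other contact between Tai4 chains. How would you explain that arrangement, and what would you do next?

The asymmetric unit is only the crystal's unique portion, so a biological assembly can extend across a symmetry axis. What matters is whether your two Tai4 chains pair in solution or were brought together by packing. Lattice contacts usually bury a few hundred square ångströms per chain and have little reason to be conserved. Yours buries about 1,500 Å², roughly a fifth of the surface of a 13 kDa protein, and is hydrophobic, conserved and far larger than the others. Packing alone is an unlikely explanation.

Could the conditions have made it? At 16 mg/ml you have roughly half-millimolar complex, enough to populate weak contacts, but that would not explain their conservation. Ethoxyethanol can occupy hydrophobic patches and nudge loops, though it should tend to weaken hydrophobic association. Citrate screens charges, chelates metals and can bridge basic residues, so inspect the density near the cleft, but it could hardly create an interface this extensive. Selenomethionine is slightly more hydrophobic than methionine, yet nearly identical in shape and very unlikely to change the assembly.

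I would read this as a Tai4 homodimer whose twofold axis coincides with a crystallographic one. One subunit anchors Tae4 beside the cleft while its partner supplies the loop that blocks it. With one Tae4 per asymmetric unit, symmetry gives two enzymes bound to one inhibitor dimer.

Next, generate that assembly, confirm the twofold relationship and check the loop in an omit map. Use SEC-MALS or analytical ultracentrifugation, expecting about 26 kDa for Tai4 alone and a 2:2 complex with sufficient Tae4. Then mutate the docking patch, loop tip and dimer interface separately, checking folding and measuring both binding and inhibition. Docking mutants should weaken binding, loop mutants may still bind while inhibiting poorly, and disrupting the dimer should compromise inhibition.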